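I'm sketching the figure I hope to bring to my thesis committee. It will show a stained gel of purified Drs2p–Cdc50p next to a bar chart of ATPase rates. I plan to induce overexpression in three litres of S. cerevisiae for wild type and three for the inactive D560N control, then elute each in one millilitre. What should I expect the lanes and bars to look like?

Growing equal volumes of wild type and the aspartate mutant assumes equal yields, and D560N yields far less. I would see faint bands for both subunits, so its low bar would represent much less complex.

E342Q, the dephosphorylation mutant, will give me bands as strong as wild type. With phosphatidylserine present throughout, it should show some background hydrolysis but no detectable rise when I add PI4P.

I'll co-express E342Q and Cdc50p from one plasmid, keep the three litres, and plot each preparation with and without PI4P.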